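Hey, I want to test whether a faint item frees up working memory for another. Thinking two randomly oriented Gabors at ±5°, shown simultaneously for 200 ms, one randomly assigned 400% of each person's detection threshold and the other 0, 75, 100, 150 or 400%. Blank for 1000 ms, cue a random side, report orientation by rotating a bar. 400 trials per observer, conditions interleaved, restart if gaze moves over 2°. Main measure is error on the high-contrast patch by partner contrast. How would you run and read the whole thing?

Picture your observer's trial. They fixate, see two patches in opposite hemifields, and hold both for a second without knowing which will be cued. The strong patch could grab attention and be encoded better beside a faint partner. To explain your effect, though, encoding would have to be the bottleneck. Two widely separated, unmasked patches shown for 200 ms should leave ample time to encode a clearly visible orientation, so I'd expect that contribution to be small.

Near threshold, they will sometimes miss the partner and hold just one item. That still frees memory, but a smooth average curve wouldn't prove graded sharing within trials. Errors on the faint patch, especially at 150%, will help show whether it was stored.

I'd run it as planned, measuring thresholds at the same eccentricity and duration, drawing fresh orientations after gaze aborts, and telling people to guess when an empty side is cued. You get about 40 strong-patch reports per condition, or 80 at equal contrast, so compare circular error within observers across the group. Expect error to be lowest with no partner and to rise towards 400%. Lower error with a faint but reportable partner than with a strong one supports its leaving more memory for the other item.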